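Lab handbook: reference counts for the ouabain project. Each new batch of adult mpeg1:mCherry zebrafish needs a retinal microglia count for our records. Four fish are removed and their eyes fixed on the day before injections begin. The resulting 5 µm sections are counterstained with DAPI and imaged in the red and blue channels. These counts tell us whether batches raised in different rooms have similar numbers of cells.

1. Use mCherry to identify the cells. It misses many apparent macrophages in the days after a destructive lesion, when L-plastin counts with Mpx and H&E checks are needed. These eyes precede injection, so the reporter labels essentially all their leukocytes.
2. Count intact nuclei within red cells in the inner retina, because loose processes and photoreceptor autofluorescence would inflate the total.
3. Divide by retinal length in µm and multiply by 100, so differently sized sections are comparable.
4. Average three or four non-adjacent sections per animal, because the fish is the replicate.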